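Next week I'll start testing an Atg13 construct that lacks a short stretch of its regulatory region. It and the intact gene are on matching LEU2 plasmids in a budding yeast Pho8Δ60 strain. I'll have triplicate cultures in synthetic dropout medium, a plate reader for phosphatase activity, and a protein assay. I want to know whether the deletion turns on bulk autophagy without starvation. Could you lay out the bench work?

Most people would harvest both strains in log phase and compare them. That suffices if your mutant is reproducibly higher, but a near tie could conceal an active allele. Plasmid-borne Atg13-44A reads only a little above wild type in dividing cells, yet far above it after hydroxyurea (HU) arrest, which leaves wild type at baseline. Your deletion may or may not follow suit, so build in the comparison.

1. Bring both strains to log phase in the same batch of dropout medium.
2. Dilute each replicate to OD600 0.3 and dispense three 9 mL portions.
3. Add 1 mL of freshly made 2 M HU to the first, giving 200 mM. It is essential that wild type gets this treatment too.
4. Let the second grow undisturbed. Wash the third into nitrogen-free medium as your positive control.
5. Follow OD, harvest at four hours, and calculate activity per unit protein.

Eight hours would give a bigger signal, but TORC1 is known to remain active only at the four-hour point. You can check yours by blotting for Sch9 phosphorylated at Thr737, with starved cells in the next lane.

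Should HU raise both strains, the result is confounded. Should it raise neither, while slowing growth and with the starved samples responding, report that induction was undetectable under these conditions. Should it raise just the mutant, repeat in atg17Δ and atg19Δ backgrounds. Bulk autophagy should disappear in the first and persist in the second, and it may also depend on Atg11.

The gain probably comes from reduced dilution of active enzyme by growth, though HU stress could itself stimulate the mutant. Do not present it as the flux in untreated cells. For a mutant that responds only in HU, keep the construct, examine untreated pep4Δ cells by electron microscopy, and claim drug-free induction if they contain more autophagic bodies than wild type.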